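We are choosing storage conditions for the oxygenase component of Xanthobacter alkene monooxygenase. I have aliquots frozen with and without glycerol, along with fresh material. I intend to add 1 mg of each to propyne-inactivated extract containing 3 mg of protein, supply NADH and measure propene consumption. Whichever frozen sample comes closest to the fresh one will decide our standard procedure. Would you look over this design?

A quick comparison at that dose could make all three samples look dead, however well they survived. They depend on the extract for reductase, ferredoxin and coupling protein, and an oversupply of oxygenase can reduce overall consumption, probably by trapping scarce partners in unproductive complexes.

You are proposing about 0.33 mg per mg of extract protein. For the related isoprene enzyme, 0.1 is a sensible start and 0.25 can be excessive. Those are tentative guides, so establish your own range first.

Test fresh material at 0.075, 0.15, 0.3 and 0.6 mg, always with 3 mg from one extract batch. Run inactivated extract, mock-treated extract and buffer beside them. Also check whether 0.6 mg slows the mock-treated extract. If no dose restores consumption, move downward or supplement with ferredoxin and coupling protein, each equimolar with the oxygenase.

Next, assay the frozen samples at two or more doses within the linear range. Rank them by (sample rate − inactivated extract rate) / mg of oxygenase. Use that same extract throughout, because a change in partner content could pass for a storage effect.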